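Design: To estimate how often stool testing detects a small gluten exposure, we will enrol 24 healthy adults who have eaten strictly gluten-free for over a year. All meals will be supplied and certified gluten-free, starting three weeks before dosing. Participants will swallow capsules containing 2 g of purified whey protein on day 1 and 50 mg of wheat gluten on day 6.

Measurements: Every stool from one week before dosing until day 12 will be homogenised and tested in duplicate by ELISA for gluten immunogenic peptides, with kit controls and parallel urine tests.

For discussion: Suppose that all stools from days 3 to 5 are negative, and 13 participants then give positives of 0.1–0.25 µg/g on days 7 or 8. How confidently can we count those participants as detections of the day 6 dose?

Positives on days 7 and 8 come one to two days after the gluten, which fits ordinary gut transit. Low concentrations are also what we would expect from only 50 mg. They are likely to sit near the assay's lower limit, though, so we should consider what else could produce them on those days.

Gluten left over from earlier eating is very unlikely after three weeks of supplied meals and a run of negative stools. A participant whose stool gives a persistently high background should have shown it on days 3 to 5 as well. Homogenising and testing in duplicate limit patchy sampling and stray wells, and random noise would hardly spare three days and then appear in 13 people together. A shift between plates could do that, but our kit controls should reveal one large enough to matter.

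Swallowing capsules is common to both doses, so the whey gives us a check on the shells and handling. The matching interval after whey is days 2 and 3, and the scenario only tells us about day 3. We will have day 2 anyway, and even a brief signal then would be unlikely to disappear for three days and return in so many people.

The later days could also bring a dietary lapse, perhaps over a weekend, or a contaminated meal. Individual lapses might explain an odd case, but 13 would have to coincide just after dosing. A shared meal could synchronise them, but the food is certified, and our baseline week samples the same catering on every day of the week. Collection through day 12 will show whether the signal fades as a single exposure should. Urine may support the timing, although negative urine after so small a dose would not contradict a positive stool.

We can therefore be highly confident that the cluster comes from the day 6 dose, and somewhat less certain of any one borderline sample. We should go ahead as designed and count all 13 who meet the assay's positivity threshold. That gives a detection rate of 54%, with a 95% confidence interval of roughly 35 to 72%.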